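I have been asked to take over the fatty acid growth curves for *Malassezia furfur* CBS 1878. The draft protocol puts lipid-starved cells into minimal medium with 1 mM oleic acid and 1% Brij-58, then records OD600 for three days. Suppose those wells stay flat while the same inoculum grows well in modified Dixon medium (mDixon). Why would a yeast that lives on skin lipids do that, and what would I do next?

Growth in mDixon would tell me that the inoculum was alive. The flat wells would not tell me that oleic acid is unusable. This strain, once starved, can fail on oleic acid in Brij-58 in minimal medium, yet it grows on the same acid in Tergitol NP-40.

That is as far as I can take the explanation. Brij might inhibit starved cells, or it might deliver the acid poorly, but the cause is unknown. Fortunately, I can change the carrier without settling it.

I will pick fresh mDixon colonies into plain water, avoiding Tween because it brings its own fatty acids. They will spend three days at 33°C and 180 rpm, at roughly 5 million cells/ml, in glucose, ammonium nitrate and salts with no lipid or detergent. For the stock, I will warm and filter 10 mM oleic acid in 10% Tergitol. Both recipes are simply serviceable, and the carrier is the change that counts.

A tenfold dilution gives me wells with 1 mM oleic acid and 1% Tergitol in minimal medium. Beside them I need inoculated mDixon, inoculated Tergitol-only medium, and cell-free blanks for every supplement. Tergitol does not support growth by itself, so a rise in that control would make me suspect leftover lipid and wash or starve further.

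Since my question rests on missing growth, I will also run 1% Brij and no detergent, each with and without 1 mM oleic acid. I will take hourly OD600 readings for 72 hours at 33°C, subtract the blanks, and check for budding under the microscope.

Should only mDixon work, I will try palmitic acid or 2 g/l ox bile in Tergitol, or a richer base. Should mDixon fail too, I need a new inoculum. If oleic acid beats the carrier-only control in Tergitol but not in Brij, I will record it as usable and rewrite the protocol around Tergitol.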